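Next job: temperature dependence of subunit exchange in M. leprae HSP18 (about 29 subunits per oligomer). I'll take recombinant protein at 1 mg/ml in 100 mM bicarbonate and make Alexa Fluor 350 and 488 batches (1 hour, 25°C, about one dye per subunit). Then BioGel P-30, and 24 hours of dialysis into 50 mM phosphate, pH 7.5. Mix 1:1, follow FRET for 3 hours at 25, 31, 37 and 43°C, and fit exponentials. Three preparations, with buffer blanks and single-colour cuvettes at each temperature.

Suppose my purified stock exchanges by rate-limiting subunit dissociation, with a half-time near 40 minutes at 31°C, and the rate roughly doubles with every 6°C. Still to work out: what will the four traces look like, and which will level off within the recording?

As subunits mix, Alexa 350 donors gain Alexa 488 neighbours, so donor emission falls and sensitized acceptor emission rises. With dissociation limiting, both should follow approximately single exponentials with the same rate.

Could the dyes alter the oligomers enough to change this? They are small, water-soluble labels, and about one per subunit, spread over exposed amines, is light modification. A modest rate shift is possible, but all four temperatures share the same labelled material, so the order should hold. Exchange would have to slow roughly twofold before the 37°C plateau became doubtful, and nothing here suggests that.

Half-times should be about 80, 40, 20 and 10 minutes at 25, 31, 37 and 43°C. After 180 minutes, exchange will therefore be roughly 79%, 96%, 99.8% and 100% complete.

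I expect four curves heading towards similar corrected endpoints, steeper with warming. The 43°C trace will level off in about 50 to 60 minutes and the 37°C trace in about 100 to 120. The 31°C trace will be nearly flat at the end, while the 25°C trace will still be visibly changing.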